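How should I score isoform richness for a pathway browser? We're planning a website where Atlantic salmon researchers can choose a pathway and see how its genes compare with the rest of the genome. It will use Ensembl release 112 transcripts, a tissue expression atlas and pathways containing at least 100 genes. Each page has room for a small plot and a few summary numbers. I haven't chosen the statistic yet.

Best answer: People often worry about tiny pathways giving erratic scores, but your 100-gene minimum largely deals with that.

I'd think harder about ranking groups on a quantity whose range was set upstream of you. When a data source saves only a certain number of items per record, it trims the fullest records and leaves the others alone. Groups containing many full records slide towards the ordinary ones, and can even swap places with them.

On your site, the records are genes and the groups are pathways. A simple mean could make a pathway with unusually many isoforms appear unremarkable, and visitors would have no way of telling.

In the release you've chosen, salmon genes have at most ten listed transcripts. The cause is probably a cap in the annotation process, although I can't confirm that. Treat the genes at ten as a separate class meaning "ten or more".

Build a frequency table from the unfiltered annotation, and repeat it whenever you update the release. On each page, show a histogram with an open-ended final bin and two numbers: the percentage of genes at ten, and the mean among the rest. Calculate the genome background in exactly the same way. Don't rank pathways on that mean alone, because discarding the top genes lowers it further.

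If you display significance, use a permutation Wilcoxon test stratified by the atlas's expression values. Compute one version without the tens and another with them ranked equal highest, and flag any pathway where the verdicts differ as depending on uncertain counts.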